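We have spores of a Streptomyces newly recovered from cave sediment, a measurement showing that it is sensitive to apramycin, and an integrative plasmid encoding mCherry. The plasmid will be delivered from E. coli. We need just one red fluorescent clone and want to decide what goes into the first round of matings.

A mating's colony count depends on the agar as well as the partners, and can be zero where the recipient thrives. Write the count as viable spores × transfer frequency × fraction recognized. If the agar makes frequency zero, multiplying spores achieves nothing. Since the best medium cannot reliably be predicted, plate on casein starch beside the customary soy flour mannitol immediately. Donors also affect frequency, so test S17-1 against ET12567/pUZ8002; where methylated DNA is tolerated, gains can exceed tenfold. Finally, raise the fraction recognized by waiting ten days or longer and restreaking shiny, sporeless colonies under selection without added magnesium or calcium.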